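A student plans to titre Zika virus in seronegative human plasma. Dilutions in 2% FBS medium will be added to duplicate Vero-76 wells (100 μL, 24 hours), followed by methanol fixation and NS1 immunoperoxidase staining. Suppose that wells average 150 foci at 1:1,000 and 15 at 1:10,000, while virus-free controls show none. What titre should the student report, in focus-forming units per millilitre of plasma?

I'll start with what makes a spot. The stain detects NS1 in fixed cells, so a focus marks a place where virus entered and made new protein. Plasma could contain soluble NS1 or inactive particles, but after dilution and washing these would not give discrete, strongly stained cells or clusters. Stray peroxidase activity would likewise be diluted and washed away. Without infectious virus I'd expect blank wells, as the controls show.

Could the plasma be hiding infection? Complement, lipids, other proteins or anticoagulant can interfere when plasma is concentrated, even without Zika antibodies. Here, though, it makes up only 0.1% and 0.01% of the inoculum, against 2% bovine serum in the diluent. An inhibitor strong enough to matter at 1:1,000 should weaken at 1:10,000, giving noticeably more than a tenth as many foci. The counts fall exactly tenfold. Fifteen foci is too few to exclude a small effect, but I see no sign of meaningful inhibition. Any virus irreversibly inactivated in the neat plasma is no longer infectious and doesn't belong in this titre anyway.

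I also wonder whether leaving the inoculum on for 24 hours without an overlay could let progeny seed extra foci. Zika needs much of that period to complete its first round, and newly infected cells need further hours to accumulate detectable NS1. Separate secondary foci should therefore contribute little, and the primary ones should be small enough to count without much merging.

That leaves the arithmetic. I take 150 foci, divide by 0.1 mL and multiply by 1,000, which gives 1,500,000. The other dilution, 15 divided by 0.1 mL and multiplied by 10,000, agrees. The student should report 1.5 × 10⁶ focus-forming units per millilitre of plasma, as measured on Vero-76 cells.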